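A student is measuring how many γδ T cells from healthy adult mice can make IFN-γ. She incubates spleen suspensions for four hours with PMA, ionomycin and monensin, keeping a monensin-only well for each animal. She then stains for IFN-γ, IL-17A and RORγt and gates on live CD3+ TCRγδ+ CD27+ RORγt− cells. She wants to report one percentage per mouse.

**Question 1. When does this stimulation miss γδ T cells that can make IFN-γ?**

It misses RORγt+ γδ T cells from the mouse small intestinal lamina propria, which make almost none with PMA and ionomycin alone. Those cells should receive IL-23 for 3 hours before PMA, ionomycin and monensin are added. Priming them with IL-12 reveals fewer producers, chiefly fewer that also make IL-17.

**Question 2. Does that concern apply to her cells?**

No. Her cells come from the spleen and are CD27+ and RORγt−. This subset readily makes IFN-γ in response to PMA and ionomycin without cytokine priming. Her stimulation suits the population, and she has no reason to add IL-23.

**Question 3. How should she calculate her result?**

She should divide the IFN-γ+ count by the total count in her gate, multiply by 100, and subtract the percentage in the same animal's monensin-only well. After the usual checks of viability and gate placement, she can report this value as the frequency of IFN-γ producers following PMA/ionomycin stimulation.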